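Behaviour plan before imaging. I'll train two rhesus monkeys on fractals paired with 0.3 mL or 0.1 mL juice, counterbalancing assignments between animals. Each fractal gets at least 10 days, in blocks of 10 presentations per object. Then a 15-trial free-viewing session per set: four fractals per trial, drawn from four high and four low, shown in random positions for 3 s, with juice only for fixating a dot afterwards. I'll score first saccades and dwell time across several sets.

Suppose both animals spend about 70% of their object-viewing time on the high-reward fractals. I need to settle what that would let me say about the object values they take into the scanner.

Preferential looking was developed with pictures viewed by infants and other primates. As a measure of learned value, it relies on objects being equally familiar, comparable in intrinsic appeal and stable in value during testing. Equal training supplies the familiarity. Some fractals may be naturally more striking, but appearance could hardly produce 70% in both animals across several sets with counterbalanced assignments.

Stability deserves a look because unrewarded viewing could cause extinction. Fifteen trials of four objects give 60 presentations, or about 7.5 per fractal, against at least 100 rewarded presentations spread over ten days. Those few exposures would have to undo prolonged training, and do so in a different task where looking at objects never determines reward. Any weakening is likely to be small, and would tend to understate the preference.

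The result would support saying that both monkeys have learned and retained the high versus low distinction, strongly enough to bias gaze without immediate payoff, at 70% against a chance level of about 50%. Those values should carry into the scanner. The claim concerns the ranking of the two groups on average: it does not establish a ratio of subjective values, learning of every fractal, or aversion to low-reward objects.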